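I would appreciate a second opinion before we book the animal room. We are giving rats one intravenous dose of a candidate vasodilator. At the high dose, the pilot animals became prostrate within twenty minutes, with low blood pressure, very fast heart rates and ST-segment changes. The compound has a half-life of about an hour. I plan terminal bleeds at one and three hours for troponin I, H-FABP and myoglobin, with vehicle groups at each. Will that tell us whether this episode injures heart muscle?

Injured heart cells release these proteins into the circulation, which steadily clears them, so a useful sample has to be drawn close to the period of release. That becomes difficult when a dose causes illness only days later. Levels may then rise and fall while animals seem healthy, and you would sample at around 24 and 48 hours, ideally also at 6–8.

Your rats show clinical and electrocardiographic changes within twenty minutes. There is no long quiet interval to search, and low pressure with a racing heart is a plausible cause of prompt injury. Go ahead with one and three hours.

Draw blood from the vena cava in treated and vehicle rats under the same anesthetic, and compare the groups at each hour. Look for the markers to agree, relying chiefly on troponin because poorly perfused skeletal muscle can release the other two.

Marker timing is not consistent from lab to lab, so check whether your values are still climbing at three hours before calling that the peak. Should both collections be negative, state the finding for those hours only.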